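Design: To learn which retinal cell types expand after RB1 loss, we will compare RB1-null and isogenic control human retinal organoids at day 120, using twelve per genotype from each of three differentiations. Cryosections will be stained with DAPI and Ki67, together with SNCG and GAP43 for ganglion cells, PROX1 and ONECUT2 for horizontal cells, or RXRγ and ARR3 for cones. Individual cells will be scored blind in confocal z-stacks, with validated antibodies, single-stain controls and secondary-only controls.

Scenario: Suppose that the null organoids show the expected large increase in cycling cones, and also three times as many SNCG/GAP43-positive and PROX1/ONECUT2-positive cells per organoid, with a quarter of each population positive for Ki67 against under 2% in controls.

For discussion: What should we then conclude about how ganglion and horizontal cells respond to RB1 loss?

SNCG, GAP43, PROX1 and ONECUT2 identify ganglion and horizontal cells because of where they are expressed in normally developing retina. Our null organoids would be full of abnormal, proliferating cone precursors, which may not respect those boundaries. As they lose differentiation or move towards a tumour state, they could switch on genes of other retinal neurons. The horizontal pair is especially vulnerable, since cones and horizontal cells share ONECUT-expressing progenitors, and PROX1 can also appear in dividing progenitors.

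The numbers make this a serious risk. Ganglion cells are usually dwindling by day 120, and horizontal cells are a small population. A modest fraction of a greatly expanded cone pool could therefore triple both counts and supply the Ki67-positive cells as well. Requiring two markers helps little if a whole neuronal programme has been activated. Because our cone markers sit in a separate panel, we would never see that the same cell carried both sets.

Several other explanations are well covered. Scoring individual cells in z-stacks makes it unlikely that we are assigning a cone's Ki67 to its neighbour. Our staining controls address bleed-through and secondary background, while blind scoring across three differentiations guards against bias and an odd batch. Better survival could raise ganglion cell numbers, but would not alone explain a quarter being in cycle. None of these safeguards, however, tells us whether a correctly detected protein still marks the expected cell type.

We could confidently conclude that RB1 loss increases the number and cycling fraction of cells expressing ganglion or horizontal markers. We could not yet conclude that ganglion or horizontal cells themselves proliferate. They may, but cone-derived cells seem at least as plausible.

Before making that claim, we should restain spare sections with each marker pair, Ki67 and the photoreceptor marker CRX together. CRX suits this better than RXRγ, which ganglion cells can also express, or ARR3, which immature cones may lack. If the excess cycling cells carry CRX, we should read them as probably cone lineage cells with aberrant markers. If they lack it, a real ganglion or horizontal response becomes much more likely.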